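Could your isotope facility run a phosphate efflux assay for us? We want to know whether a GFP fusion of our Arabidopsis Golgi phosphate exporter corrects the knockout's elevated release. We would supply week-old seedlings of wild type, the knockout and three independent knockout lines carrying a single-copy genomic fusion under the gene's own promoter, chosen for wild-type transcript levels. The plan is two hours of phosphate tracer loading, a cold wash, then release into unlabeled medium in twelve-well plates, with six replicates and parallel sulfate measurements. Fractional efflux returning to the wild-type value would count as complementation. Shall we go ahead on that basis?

The knockout releases more phosphate than wild type, so the fusion has a defined defect to correct, and both reference genotypes will be measured beside it. Elevated release after losing an exporter is plausible here, because export from the Golgi returns phosphate to the cytosol, and phosphate left in the lumen can leave by secretion. Whole-seedling efflux is an indirect measure of that transport, but it directly measures the phenotype you want to rescue.

The most serious way to get a misleading rescue would be overproduction of a weakly active or partly mislocalized fusion. Single-copy genomic constructs with the native promoter and wild-type transcript levels make that unlikely, while agreement among three independent lines would argue strongly against an insertion effect. Transcript levels do not guarantee normal protein levels, but complementation only requires that the fusion do the job when expressed this way. It makes no claim about identical transport kinetics.

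Differences in seedling size or tracer uptake could distort raw counts, but fractional efflux accounts for the amount loaded. The cold wash removes most extracellular tracer, and any remainder is unlikely to mimic rescue when the knockout receives the same handling. General leakiness, whether from the mutation or from damage during transfer, should show up in the parallel sulfate measurements. Two hours of loading need not equilibrate every internal pool, since you are comparing genotypes under the same conditions. Week-old seedlings suit twelve-well plates, and six replicates give a reasonable estimate of the scatter against which to judge whether each line has returned to wild type, stayed with the knockout or landed between them.

Yes, go ahead on that basis. Fractional efflux at the wild-type value in the fusion lines, with the knockout still elevated in the same run, would be good evidence of complementation.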